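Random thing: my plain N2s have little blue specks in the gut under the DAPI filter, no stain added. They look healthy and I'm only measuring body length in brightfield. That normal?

Yes, that's normal. Those specks are gut granules, lysosome-related organelles in the intestinal cells that naturally fluoresce blue under UV because they contain anthranilic acid derivatives. Healthy N2s have them, and you may also see them more faintly through a GFP filter.

They won't affect your brightfield length measurements, so carry on as you are. Just keep the UV shutter closed while you measure, since prolonged exposure stresses the worms and makes them wriggle.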